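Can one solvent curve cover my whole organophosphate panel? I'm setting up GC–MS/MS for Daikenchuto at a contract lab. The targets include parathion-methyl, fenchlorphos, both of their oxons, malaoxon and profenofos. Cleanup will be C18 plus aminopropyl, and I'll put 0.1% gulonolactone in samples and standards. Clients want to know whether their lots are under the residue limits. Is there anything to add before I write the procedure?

It won't cover all of them. In exactly that setup, paraoxon-methyl and fenchlorphos oxon read around half their true value, and profenofos reads about 30% low. The two parents and malaoxon are fine. People tend to assume that matrix can only push an oxon upward, but this error goes the way that passes bad lots, and your ion ratios, retention times and precision will all look acceptable.

Put this in your procedure:

1. Prepare blank Daikenchuto extract right through cleanup. Keep a portion unspiked.
2. Spike another portion, and some solvent, at the residue limit. Include gulonolactone in both.
3. Let the vials sit as long as client samples would, then alternate between them for three injections apiece.
4. Take any unspiked signal off the extract response and calculate what percentage of the solvent response remains.
5. If it's under 70%, stop using the solvent curve for that analyte. If it's 70–120% and the relative standard deviation doesn't exceed 20%, keep the curve only if pre-extraction spikes hit those same targets against fresh standards. Track down the reason for any other result.

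For the low ones, try making your standards in blank extract, or use standard addition. Keep standing times the same for standards and samples. These are sensible first attempts rather than demonstrated fixes, so verify with independent spikes added before extraction, at levels covering everything you'll report, using the step 5 criteria. Look hard at the bottom of a matrix-matched curve, as linearity can give out near a tenth of the limit.

Leaving out the protectant is also worth testing, since both oxons show acceptable apparent recovery without it after your cleanup. That means revalidating the entire panel, though, because other compounds may need it.

Use the solvent curve for whatever passes, and issue client results for the rest, including parent-plus-oxon sums, only from a verified calibration.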